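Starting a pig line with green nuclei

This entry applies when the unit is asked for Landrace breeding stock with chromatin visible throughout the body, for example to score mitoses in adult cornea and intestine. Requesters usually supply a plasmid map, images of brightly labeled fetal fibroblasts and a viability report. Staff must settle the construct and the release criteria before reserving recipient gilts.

1. Decline strong CAG-H2B-eGFP designs, because severe neurodegeneration can emerge at three to five months despite healthy cells and newborns. Overexpression is the suspected cause.
2. Knock a promoterless internal ribosome entry site and H2B-eGFP into the ACTB 3′ untranslated region. This gives about half the brightness, which is sufficient, and can yield healthy breeders.
3. Choose uniformly labeled heterozygotes, because homozygotes remain unassessed.
4. Release the line only after founders and offspring walk normally well beyond five months, because no safe expression level is established.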